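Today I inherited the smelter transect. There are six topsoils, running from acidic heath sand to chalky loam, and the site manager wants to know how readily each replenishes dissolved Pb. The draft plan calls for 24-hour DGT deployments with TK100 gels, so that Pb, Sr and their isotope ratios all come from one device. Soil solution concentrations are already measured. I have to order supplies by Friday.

The order needs Chelex samplers too, because the resupply answer should rest on them. TK100 trades protons for the cations it collects, and that acid can apparently strip Pb from nearby particles. I could get values about three to ten times too high, with perfectly good replicates. The heath sand worries me most because it has so little buffering, although chalk is no guarantee of safety.

I will run both resins at the same moisture, temperature and duration. Bound mass is M = ce(Vlayer + Veluate)/fe, using the eluate concentration, the gel and eluate volumes, and each resin's own recovery. Then cDGT = MΔg/(DAt), with diffusion layer thickness Δg, diffusion coefficient D, window area A and time t. Dividing by soil solution Pb gives R, and a Chelex R near 0.2 would mean limited resupply.

Wherever TK100 is clearly higher, I will report Chelex. No single conversion factor will serve such different soils. Acidification is still an inference, so I will check pH at the sampler faces against bulk soil. TK100 stays on the order for Sr and the isotope ratios.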